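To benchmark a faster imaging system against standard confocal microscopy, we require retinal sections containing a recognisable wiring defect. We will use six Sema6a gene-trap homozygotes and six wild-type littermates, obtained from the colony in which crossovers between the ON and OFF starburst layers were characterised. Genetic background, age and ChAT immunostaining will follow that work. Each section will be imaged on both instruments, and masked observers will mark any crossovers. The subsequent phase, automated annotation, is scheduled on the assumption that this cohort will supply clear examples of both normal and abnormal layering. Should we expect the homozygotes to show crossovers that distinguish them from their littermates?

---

Sema6A signalling through PlexinA2 helps separate the ON and OFF starburst processes, so crossovers between the two ChAT bands are what I would predict when it is lost. What could stop this cohort from showing them? A gene trap can leave some normal transcript, and wiring phenotypes can shift with background or age. Here, though, the allele and colony are the ones in which the defect was characterised, with background, age and staining matched. There is very little extrapolation involved.

I next wonder whether the littermates are a clean comparison. Starburst layers separate early in postnatal life, so very young wild types might look untidy, but following the established age deals with that. Oblique cuts or thick projections can make normal bands appear to merge. Those artefacts should affect both genotypes, however, and tend to blur the bands broadly, unlike discrete bridges between them. The trap's reporter is present only in mutants, but it gives me no reason to expect false ChAT staining.

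The instruments may differ in optical sectioning, and whichever goes second may see some bleaching. Neither should erase a defect on the scale of the gap between the bands, and every section gets a confocal image read by masked observers. If the faster system misses crossovers, that is a benchmark result.

Finally, crossovers are local, so some mutant fields may look normal, but six animals should supply plenty of affected ones. I expect with high confidence that the homozygotes will be distinguishable from their littermates, and I would keep the annotation phase on its present schedule.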